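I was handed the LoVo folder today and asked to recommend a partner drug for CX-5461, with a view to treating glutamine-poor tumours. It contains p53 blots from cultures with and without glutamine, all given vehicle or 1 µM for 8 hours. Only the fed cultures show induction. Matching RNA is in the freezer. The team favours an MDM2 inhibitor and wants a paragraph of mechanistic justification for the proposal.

A quick paragraph would claim that glutamine loss breaks the link from nucleolus to MDM2, and it could put the failure in entirely the wrong place. In deprived cells, 1 µM may never lower pre-rRNA. An MDM2 inhibitor should raise p53 regardless, so its success would appear to confirm our story without testing it. I can't blame lost uL5/uL18 translation either, since that persists without glutamine. The mechanism is an open question.

I'll start by running the frozen RNA through RT-qPCR for the 5′ external transcribed spacer. What I need most, though, is a fresh titration, because roughly 10 µM CX-5461 alone can recover both depletion and p53.

I'll allow 16 hours in zero or 4 mM glutamine, followed by 8 hours of vehicle, 1, 2.5, 5 or 10 µM, with no refeeding. The MDM2 inhibitor goes in as my positive control. Each pre-rRNA and p53 value gets divided by its own medium's vehicle.

If both respond, I'll take the lowest such dose and frame the proposal around reduced drug sensitivity. If neither does, I still lack an effective dose. Only depletion without p53 would let me argue for bypassing a downstream defect.

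Could the qPCR mislead me? It reports synthesis multiplied by lifetime, so I want nascent RNA labelling too. I can get lifetime from an hour's sampling after 20 µM actinomycin D, fitting ln(abundance) against time for slope −k and taking ln(2)/k as the half-life.

Could the p53 mislead me? Yes, through topoisomerase II. I'll need γH2AX, a uL5/uL18 knockdown to see whether induction disappears, and BMH-21 with its own titration.

The proposal must also say that rescue rests on limited colorectal culture evidence. Even high doses may fail to induce p53 in tumours, so we would have to measure that directly.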